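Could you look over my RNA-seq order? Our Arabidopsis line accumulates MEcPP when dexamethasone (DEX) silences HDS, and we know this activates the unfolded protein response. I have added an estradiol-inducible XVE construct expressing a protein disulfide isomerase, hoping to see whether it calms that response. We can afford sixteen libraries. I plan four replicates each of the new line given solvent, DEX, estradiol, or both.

Move the eight unstressed libraries to the parental silencing line. Estradiol can suppress MEcPP-triggered BiP3 and spliced bZIP60 in plants with no XVE construct, and sequencing would record that drop just as qPCR would. Your layout would attribute it to the isomerase. Checking silencing and MEcPP would give no warning, since both can stay the same.

1. Grow the parent and the new line together, and treat after germination.
2. Give everything DEX. Add estradiol to four replicates of each line and vehicle to the other four, using the lowest dose and shortest exposure that reliably induce the protein.
3. Confirm comparable silencing before preparing libraries.
4. Fit the counts with `~ genotype + estradiol + genotype:estradiol`.
5. Report the interaction and its confidence interval. This estimates the new line's log2 response to estradiol minus the parent's.

Similar decreases in both lines provide no evidence that the isomerase helps. The evidence for suppression covers only two markers, so use your parental libraries to see which other genes respond. You lose induction over baseline and unstressed transgene effects, which can await further funding.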